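A biochemist who returns copper and zinc to the enzyme SOD1, and recovers full activity, naturally assumes that the original protein is back. Yet the treatment can also oxidize cysteines. If the preparation then resists aggregation, the metals receive credit that may partly belong to the oxidation.

A crystallographer similarly trusts that a crystal holds the compound supplied. In a quinoline N-oxide, however, oxygen can migrate to carbon, probably during irradiation, while the overall fit stays convincing. In each case a reactive step does additional chemistry that the routine check cannot see.

**Worked case**

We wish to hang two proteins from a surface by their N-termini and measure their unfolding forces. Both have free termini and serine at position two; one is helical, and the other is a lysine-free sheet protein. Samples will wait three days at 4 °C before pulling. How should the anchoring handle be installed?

Any chemical route bathes the whole protein in reagent. Intact mass, like enzyme activity or crystallographic fit, can then look right for the wrong molecule. Correct attachment would be overestimated, and pulling from a stray site might suggest a second unfolding pathway.

2-Pyridinecarboxaldehydes (2-PCAs) are sensible first candidates, but limited evidence shows that they can bind persistently outside both the N-terminus and lysine. A single handle therefore has no guaranteed position. Since selectivity and durability differ by pair, screen two 2-PCAs and a triazolecarbaldehyde on each protein.

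Incubate 50 µM protein with 100 equivalents in phosphate, pH 7.5, for 23 hours at 37 °C. After a day's cold dialysis, look for multiple additions and masses 18 Da above the expected product. If they remain, map the single adduct or abandon that reagent. Select on correctly sited handle surviving three days.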